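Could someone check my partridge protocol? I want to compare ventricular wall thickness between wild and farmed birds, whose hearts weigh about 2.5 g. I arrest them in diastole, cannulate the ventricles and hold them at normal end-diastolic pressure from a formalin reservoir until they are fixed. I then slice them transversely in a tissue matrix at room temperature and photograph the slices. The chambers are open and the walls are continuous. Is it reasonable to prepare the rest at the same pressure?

Yes, carry on as planned. Physiological filling becomes a hazard when a small bird heart is loaded with a watery embedding medium such as O.C.T. and then frozen whole. In that preparation, even a single stroke volume can tear the right ventricle, probably because the contents expand while the wall freezes stiff. That is why such hearts are given only about half a predicted stroke volume.

Your hearts are fixed with liquid from a reservoir and cut at room temperature. Nothing freezes inside them, so that reason for reducing the fill is absent. Lowering the pressure now would only make the later hearts less distended than the earlier ones.

Keep the reservoir height for each ventricle and the fixation time the same for wild and farmed birds. Cut perpendicular to the long axis, measure at a consistent anatomical level, and average several positions along each free wall. Account for heart size when you compare the groups. Fixation can alter dimensions somewhat, so describe your results as fixed-tissue thicknesses at the stated pressure.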